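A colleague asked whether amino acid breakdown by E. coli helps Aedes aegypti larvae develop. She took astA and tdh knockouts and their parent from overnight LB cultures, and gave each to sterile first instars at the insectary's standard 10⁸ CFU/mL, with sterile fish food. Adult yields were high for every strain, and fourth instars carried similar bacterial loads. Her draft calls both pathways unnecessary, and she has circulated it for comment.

The detail that stands out is 10⁸ CFU/mL of LB-grown cells. At that dose, even bacteria that cannot divide can carry many larvae slowly to adulthood, probably by supplying ready-made nutrients. Her mutants may never have needed their missing pathways, and further replicates would share that weakness.

She should repeat the comparison at about 10³ CFU/mL, where bacteria must build their biomass from fish food, keeping 10⁸ alongside. She needs washed cells, plated dose checks, equal rations and uninoculated controls. If the parent performs unreliably, she should titrate upwards to the lowest dependable dose. Larvae should be housed singly and scored daily for 14 days across five independent replicates.

Her existing bacterial loads cannot vouch for the low dose, so she must count again in water over time and in fourth instars. Fewer adults with normal counts would suggest a metabolic role, pending complementation. Masking is plausible but untested for amino acid breakdown, and recovery at 10⁸ would indicate it. "Unnecessary" requires a low-dose confidence interval excluding a meaningful loss, with dose and diet stated.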